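Dear student,

Someone studying touch would reasonably expect a genetic label for Merkel cells in mouse skin to mark the same sensors in the palate. Yet there, Atoh1-CreERT2 can label mostly other cells. Because these also respond to pressure, the recordings look convincing. A label's selectivity belongs partly to the tissue in which it was tested. That brings me to your plan.

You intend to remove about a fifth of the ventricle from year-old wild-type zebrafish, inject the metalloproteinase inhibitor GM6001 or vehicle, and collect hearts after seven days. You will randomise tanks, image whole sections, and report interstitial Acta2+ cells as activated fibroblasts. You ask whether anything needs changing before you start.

You too are moving a lone identifier into new territory, where unexpected cells may carry it and inflate your count. The mammalian heart is your skin, and the fish heart your palate. Acta2+ cells will increase under the inhibitor, looking as convincing as those pressure responses, but they lack a col1a2 fibroblast reporter. You could misattribute practically the entire effect.

Acta2 is no measure of fibroblast activation in this model. It even misses the real thing, since these fibroblasts turn on postnb and fn1a/b without detectably turning up acta2. Softening the name to "myofibroblast-like" repairs neither error. Please switch to col1a2 or tcf21 reporter fish, and add fli1a, because endocardium also transcribes col1a2. Collect uninjured hearts and both groups at three and seven days, then count fibroblasts and measure postnb and fn1a/b within them.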